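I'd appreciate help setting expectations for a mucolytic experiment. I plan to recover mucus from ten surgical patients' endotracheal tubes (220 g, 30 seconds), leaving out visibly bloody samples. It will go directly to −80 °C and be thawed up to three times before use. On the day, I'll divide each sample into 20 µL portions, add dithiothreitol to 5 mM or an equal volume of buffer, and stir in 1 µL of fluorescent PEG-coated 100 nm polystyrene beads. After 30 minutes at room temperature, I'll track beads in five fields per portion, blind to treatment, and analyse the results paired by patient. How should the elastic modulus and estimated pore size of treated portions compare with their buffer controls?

Treated portions should have a lower elastic modulus and a larger estimated pore size than their controls. Dithiothreitol reduces the disulfide bonds linking mucins, loosening the network so that beads move farther. Both quantities come from those displacements, and pore size scales roughly as the inverse cube root of the modulus, so halving the modulus means pores about 25% larger.

Freezing and thawing could shift baseline mechanics somewhat, but each pair shares the same storage history. To erase the contrast, three thaws would have to dismantle the network, whereas they leave the disulfide-linked polymers largely intact. Expect wide variation between patients, with most pairs shifting in the same direction.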